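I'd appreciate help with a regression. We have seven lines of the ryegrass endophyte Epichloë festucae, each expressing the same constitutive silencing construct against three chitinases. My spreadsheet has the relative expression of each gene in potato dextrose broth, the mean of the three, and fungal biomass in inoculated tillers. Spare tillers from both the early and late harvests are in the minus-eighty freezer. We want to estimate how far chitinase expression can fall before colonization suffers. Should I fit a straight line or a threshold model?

Extract RNA from the frozen tillers and rebuild your predictor before fitting either model. Silencing can change with the growth environment even under a constitutive promoter. A chitinase that is scarce in broth could be normal or elevated in grass, so your threshold might describe expression levels that never occurred in those plants.

Use at least three plants per line and harvest, with wild-type and empty-vector controls, and check that the harvests cover each gene's induction in wild type. Quantify all three targets and their untargeted paralogs with primers outside the construct. Subtract the mean Cq of stable, fungus-specific references from each gene's Cq, then subtract the corresponding value for wild type in tillers from that harvest. This is ΔΔCq, and 2^(−ΔΔCq) gives relative expression when efficiencies are close to 100%.

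Plot biomass against each gene separately, since your mean could hide an increase. Fit a curve only if the lines span a useful range and similarly silenced lines behave alike. If one gene escapes throughout, exclude it from your claim or redesign the construct. Evidence for this effect is sparse and comes from pathogens, but your tillers will test it directly.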